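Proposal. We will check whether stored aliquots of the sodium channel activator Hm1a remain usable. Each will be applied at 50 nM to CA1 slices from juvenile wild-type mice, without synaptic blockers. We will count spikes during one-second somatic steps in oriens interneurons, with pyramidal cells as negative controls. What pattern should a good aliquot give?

Review. This acceptance test pushes the system hard at a point beyond its normal input. Tests like that can be blind to changes in how small inputs are boosted. Here the pipette probably bypasses amplification in the dendrites, so a good aliquot may leave firing rates unchanged and be thrown away.

Detect activity with synaptic input that only just reaches threshold, where a few millivolts turn failures into spikes. Hold cells near −60 mV and adjust Schaffer collateral stimulation to give four to six spikes in ten shocks at 1 Hz. Keep that intensity during drug application, and compare groups of cells with vehicle controls. Interneuron spike probability should rise by roughly 0.3.

Please also make vehicle your negative control in place of pyramidal cells. With a good aliquot, expect their spike probability to rise too, even with inhibition intact.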